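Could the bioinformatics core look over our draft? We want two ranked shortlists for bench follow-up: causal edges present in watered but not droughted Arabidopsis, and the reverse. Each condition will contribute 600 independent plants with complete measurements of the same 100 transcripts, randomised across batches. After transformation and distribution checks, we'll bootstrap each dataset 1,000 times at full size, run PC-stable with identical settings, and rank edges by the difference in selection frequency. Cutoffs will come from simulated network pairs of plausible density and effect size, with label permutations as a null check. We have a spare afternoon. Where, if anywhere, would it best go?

With 600 plants on each side and the same 100 transcripts, the most obvious source of spurious differences, unequal sample size, is absent. Complete measurements keep that equality in every conditional independence test, independent plants make the resampling unit correct, and randomisation keeps batch from standing in for drought. PC-stable also removes the skeleton's dependence on variable order, and the distributions are already being checked.

I pause over the full-size bootstrap, because resampling with replacement adds noise that the independence tests do not account for and can inflate the selection of weak edges. That would matter if the frequencies were read as probabilities that edges are real. Here they are ranking scores, generated identically in both conditions, with cutoffs drawn from simulated pairs whose true differences are known. Running the procedure on those simulations and on permuted labels carries the same inflation into the calibration, so I see little gain in switching to subsampling.

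Could an edge shared by both conditions still rank highly? One near the detection threshold might be favoured in one dataset by chance, and uncertain orientations can shift too. But those are errors that simulations with plausible densities and effect sizes should expose, while the permutations show how large a difference arises in the real measurements when the labels mean nothing. More resampling would barely help, since 1,000 replicates put the Monte Carlo standard error of a frequency difference at about 0.02 at worst.

Unmeasured regulators and feedback remain real risks to the causal reading, and an edge that goes undetected under drought may be weakened rather than absent. Those limits would trouble me if the graphs were the final claim. The product, though, is two lists of candidates for bench testing, where perturbation can address what another afternoon with the same observational data cannot.

I would run the draft as it stands and give the afternoon to something else.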